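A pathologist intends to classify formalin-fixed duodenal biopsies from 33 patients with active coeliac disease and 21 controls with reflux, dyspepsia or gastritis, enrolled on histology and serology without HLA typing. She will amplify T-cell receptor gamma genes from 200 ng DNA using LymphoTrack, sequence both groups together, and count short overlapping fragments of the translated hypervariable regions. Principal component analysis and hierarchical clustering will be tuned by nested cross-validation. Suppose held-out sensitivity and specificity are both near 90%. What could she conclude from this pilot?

The readout responds to the relative abundance of rearranged T-cell receptor gamma sequences in the biopsy. These come from gamma delta cells and also from alpha beta cells, most of which carry gamma rearrangements that they do not use. Active coeliac disease expands and reshapes both populations, so a difference in fragment frequencies is biologically expected.

HLA type could conceivably supply a competing signal, since nearly all patients will carry DQ2 or DQ8 and many controls will not. However, gamma delta cells are not generally selected on classical HLA molecules, and alpha beta cells are selected through a different receptor, leaving their gamma sequences as passengers. Moreover, roughly 30 to 50% of controls would be expected to carry these types anyway. Even a perfect detector of carriage would thus give only about 50 to 70% specificity. A weak, indirect HLA effect is an unlikely explanation for 90%.

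The number of amplifiable T-cell genomes also matters. Fixation reduces usable template, and lymphocyte-rich biopsies supply more of it per 200 ng, which can change the apparent repertoire. With comparable fixation, damage should mainly add noise, while greater infiltration is part of the disease. This does not undermine the comparison, although other causes of duodenal lymphocytosis might look similar. If the groups had no repertoire difference at all, held-out performance would be near chance, because joint sequencing removes run differences and nested validation keeps tuning away from the test samples.

She could reasonably conclude that the gamma repertoire in routine fixed biopsies distinguishes active coeliac disease from these controls, and that the lack of HLA matching is unlikely to explain it. About 30 of 33 and 19 of 21 correct is a promising but imprecise result. It justifies an independent study including other enteropathies, mild lesions and patients on a gluten-free diet, in whom performance remains untested.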